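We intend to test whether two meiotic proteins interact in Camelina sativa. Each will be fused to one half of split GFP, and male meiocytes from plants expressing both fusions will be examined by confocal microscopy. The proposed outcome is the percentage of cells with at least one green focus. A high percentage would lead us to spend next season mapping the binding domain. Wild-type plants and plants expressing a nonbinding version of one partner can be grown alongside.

**Rationale.** The proposed outcome could approach 100% without any interaction. Arabidopsis male meiocytes, tetrad spores and young microspores typically have one bright green dot apiece with no transgene present. This is native fluorescence, and it vanishes at the mid-uninucleate stage. I suspect that a relative as close as Camelina contains whatever structure produces it. Laboratories differ in what they see, however, so our own plants must settle the matter.

Centromere counting can avoid the dot by using WOX2-driven CENH3-GFP in late uninucleate spores, at the price of slightly low counts. Our question concerns meiocytes, so we must measure the background where we intend to score.

**Procedure.**

1. Grow wild-type, nonbinding and test plants together, and confirm that both fusion proteins accumulate in the transgenic groups.
2. Fix the laser power, gain, pinhole and emission window, and use them for every group.
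3. Image wild type first, from meiocytes through binucleate spores. Record the number, brightness and position of green dots at each stage.
4. Collect whole-cell z-stacks of stage-matched meiocytes from all groups, aiming for three replicates of at least 100 cells each.
5. Score coded images for foci per cell, intensity and position relative to the nucleus. Keep the full distributions, and do not automatically subtract one dot from every cell.
6. Compare test plants with wild type to assess native fluorescence, and with the nonbinding pair to assess spontaneous assembly of the GFP halves. Treat the plant as the unit of replication.

**Decision.** A lone focus resembling those in wild type will not count as evidence of binding. If native fluorescence obscures the comparison, we will change the imaging settings and repeat all groups, turning to co-immunoprecipitation if that fails. We will begin domain mapping on the strength of these images only if the test pair reproducibly gives signal beyond both controls.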